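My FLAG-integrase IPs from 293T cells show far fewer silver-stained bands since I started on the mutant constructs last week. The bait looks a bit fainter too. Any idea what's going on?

My best bet is that you're recovering less bait because the mutants express less well or the new plasmid preps transfect poorly. Silver staining is far from linear, so a slightly fainter bait can conceal a severalfold drop that takes weaker partners below detection. Check the DNA on a gel, use transfection-grade preps, and adjust DNA or cell numbers to match wild type.

Next is something else that changed last week, such as the beads, lysis buffer, cells or stain. Suspect this especially if the usual background bands have faded too. A weaker ladder on your existing gels points to staining, so make fresh developer. Otherwise, remake the buffers and try a trusted bead lot and healthy, low-passage cells.

The mutants could also be less soluble and staying in the pellet. Benzonase and extraction at 300 to 400 mM NaCl, diluted to 150 mM before binding, help with chromatin-bound protein, while lower expression helps with aggregation.

Finally, the loss may be real. If you changed basic C-terminal residues, reduced RNA binding could remove many ribosomal and other RNA-associated proteins at once.

To separate these, run wild type, mutants and empty vector side by side with the same reagents, including a little GFP plasmid to check transfection. Blot equivalent fractions of soluble input, pellet, unbound material and eluate for FLAG. If wild type now looks poor too, it's the cells or a shared reagent. Low mutant signal everywhere means expression or transfection, a heavy pellet means solubility, and excess unbound bait means capture.

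Then silver stain eluates loaded for equal bait, including a wild-type sample treated with RNase A at about 100 µg/ml during binding. If the bands return with matched loading, it was yield. If the mutants remain sparse and resemble RNase-treated wild type, you've probably lost RNA-bridged partners. Bands that survive RNase but vanish with the mutants are candidates for disrupted protein contacts.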